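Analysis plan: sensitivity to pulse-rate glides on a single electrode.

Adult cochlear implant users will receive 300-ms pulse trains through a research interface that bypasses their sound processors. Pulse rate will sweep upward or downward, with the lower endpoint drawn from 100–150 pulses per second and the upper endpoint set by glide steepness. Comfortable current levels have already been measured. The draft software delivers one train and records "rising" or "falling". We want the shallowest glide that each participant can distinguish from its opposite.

Direction judgments partly follow overall pitch height, even when it is randomized, so steep falls reaching high pulse rates can be labeled "rising". We will therefore substitute odd-one-out trials. A reference will precede its copy and its reversal, randomly ordered and spanning identical pulse rates, and participants will pick the one that differs.

We will fit each target direction with generous lapses and report the steepness where the z-transformed accuracies sum to 0.77. Because evidence is limited, we will check for remaining bias, seen as opposite accuracy trends against base rate for rises and falls.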